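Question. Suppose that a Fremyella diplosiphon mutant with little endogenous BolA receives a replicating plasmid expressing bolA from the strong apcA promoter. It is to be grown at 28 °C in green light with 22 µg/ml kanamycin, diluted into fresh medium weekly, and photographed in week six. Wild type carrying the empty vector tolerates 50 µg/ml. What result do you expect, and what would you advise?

Model answer. The plan holds cells under prolonged selection for a plasmid whose product is harmful in quantity. Such selection probably rewards cells with many copies, which then overproduce the protein. The tolerable drug concentration is therefore limited by the cargo, and the damage may take several passages to show.

The cargo here is BolA. Having little of its own may give the mutant some leeway, but 22 µg/ml is still too much. I expect initial growth followed by lysis within a few subcultures, leaving little to photograph. Because the first flask looked healthy, the loss could easily be blamed on contamination or bad medium.

BolA overexpressors can be maintained at only roughly a tenth of the empty-vector dose. The particular values are about 6 µg/ml for this mutant and 3.5 µg/ml for wild type, so early growth at 22 overstates the mutant's sustainable dose nearly fourfold. I would use 6 µg/ml with a backup at 3, and run plasmid-free cells alongside to see whether these doses select. At every transfer I would pellet a sample and inspect the supernatant for the blue or pink of lysis. After several clear passages, I would confirm BolA by immunoblot and photograph the cells beside an empty-vector control grown at the same dose.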